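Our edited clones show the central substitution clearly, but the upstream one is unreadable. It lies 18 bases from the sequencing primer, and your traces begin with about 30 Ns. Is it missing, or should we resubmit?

Please resubmit with a different primer, as these traces can't tell you whether the upstream change is there. The first 20 to 40 bases of a Sanger read are normally unreadable, and your site falls within that stretch.

Use a primer 100 to 200 bases from the edits, or read back from the opposite side. Your other PCR primer may do if it's far enough away, and we may be able to use leftover template. If the site is also near the end of your PCR product, amplify a larger one of 400 to 600 bases with the edits central.

Include the parental line, and check both positions in the chromatogram for double peaks. Keep all the clones meanwhile, since the central change doesn't guarantee the upstream one.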